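A large gap between landmarks seems to convict the software that aligned a brain section to an atlas. Yet an expert placed those landmarks, and her own misplacements are in the score. They can make up most of it, so that a good algorithm looks poor.

Likewise, an iron assay seems to give the amount of magnetic nanoparticles in a fluid. After warm citric acid treatment, however, much of the iron may be dissolved or in fragments too small to heat, and the assay counts it all. Each number is named after just one of its contributors.

**Exercise**

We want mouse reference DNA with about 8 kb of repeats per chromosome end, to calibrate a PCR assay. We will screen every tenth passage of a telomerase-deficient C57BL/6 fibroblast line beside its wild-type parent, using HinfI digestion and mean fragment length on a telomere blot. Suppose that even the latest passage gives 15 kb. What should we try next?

**Solution**

The screen treats a sum as one of its terms, which overstates that term most when it is small. Here the repeats correspond to the software's error or the intact particles, and subtelomeric DNA to the expert's error or the etched iron. Mouse HinfI fragments carry roughly 10 kb of it, so a seemingly human-sized 15 kb means only about 5 kb of repeats. Further passaging would take us away from the target.

Unlike landmark errors, these lengths simply add, so we can subtract. Run the parent and several passages on one gel, equally loaded by fluorometry after digestion. Fit M = S + kI, where M is mean fragment length and I is total telomeric signal. Confirm linearity, take the intercept S as the subtelomeric length, and choose the passage whose M − S is nearest 8 kb.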